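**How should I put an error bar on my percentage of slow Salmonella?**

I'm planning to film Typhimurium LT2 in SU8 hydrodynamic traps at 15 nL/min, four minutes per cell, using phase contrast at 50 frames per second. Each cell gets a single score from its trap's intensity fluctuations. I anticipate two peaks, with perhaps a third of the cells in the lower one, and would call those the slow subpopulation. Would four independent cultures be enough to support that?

**Best answer**

Four cultures could agree closely and all overcount. LT2 in these traps switches between vigorous and weak motion, so your lower peak can hold both cells that stay slow and good swimmers that were mostly quiet while you filmed. Follow the individuals before attaching an error bar.

1. Extract mean trap intensity and remove the frames where the cell enters or leaves.
2. Slide a 5-second window along it and calculate M(t) = SD(window)/SD(empty trap), with SD meaning standard deviation.
3. At the same flow, film dead cells and your strain stopped with 20 μM CCCP. Expect whole-recording scores of about 2 for these, against 4 and 12 for the peaks. The controls overlap the lower peak, so don't prefilter with a nonmotile cutoff.
4. Plot M(t) for the lower-peak cells. This is the step that matters most. If many visit the high level, the peak exaggerates your subpopulation. If they stay down even in longer films, keep your single scores and compare those cells with the stopped controls.

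For switching cells, I would try the following first, though it isn't established as more accurate. Pool the windowed values with equal total weight per cell, fit two Gaussians, and put the threshold where their weighted densities cross. For each cell, find q, the fraction of its windows below that threshold. Start by calling q above 0.9 persistently slow, q below 0.1 persistently fast, and the rest switching.

Repeat with other windows, cutoffs and recording lengths. A slow fraction that keeps shrinking as films lengthen is an upper bound. For the error bar, resample cultures and the cells within them. Overlapping windows are dependent and cannot serve as replicates.

In your paper, give average q as time spent slow, give the percentage of persistently slow cells as a separate result, and put the recording length next to both.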